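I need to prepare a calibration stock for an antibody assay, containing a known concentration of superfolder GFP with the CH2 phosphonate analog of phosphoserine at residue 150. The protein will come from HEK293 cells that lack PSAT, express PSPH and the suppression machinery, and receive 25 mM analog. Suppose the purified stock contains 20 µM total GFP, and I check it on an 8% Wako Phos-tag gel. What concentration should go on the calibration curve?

Use total GFP multiplied by the fraction that carries the analog. These cells give only about half incorporation at that dose, so entering 20 µM would overstate your calibrant roughly twofold.

Getting the fraction right depends on picking the correct band. It is tempting to run for hours and search just beneath phosphoserine. The analog form of this protein, however, sits far above both phosphoserine and serine, and gets clear of them before they separate from each other.

Put E. coli standards for all three forms next to the stock. Try 25 mA for 100–120 minutes, adjusting until the analog standard is distinct while the other two remain together. Quantify the stock's matching upper band and its lower band, then calculate upper / (upper + lower). Have tandem mass spectrometry confirm the residue. Give the lower band no credit as phosphorylated protein, because in these cells it carries glutamine at position 150.

If the fraction were 0.45, you would have 0.45 × 20 = 9 µM. Build your dilutions on the concentration corrected in this way.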